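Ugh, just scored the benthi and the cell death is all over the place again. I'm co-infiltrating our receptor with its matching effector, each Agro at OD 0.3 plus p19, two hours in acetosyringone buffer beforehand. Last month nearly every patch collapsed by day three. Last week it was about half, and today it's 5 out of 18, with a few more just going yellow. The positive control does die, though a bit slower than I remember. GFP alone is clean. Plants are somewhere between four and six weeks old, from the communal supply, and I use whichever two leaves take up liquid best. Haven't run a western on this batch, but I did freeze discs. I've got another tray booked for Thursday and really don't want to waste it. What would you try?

I'd suspect the plants first. Four to six weeks is a wide range, older leaves express poorly, and the easiest leaves to infiltrate aren't necessarily the best. The slower positive control suggests generally weaker expression or responsiveness, with your pair slipping below the threshold for death.

For Thursday, I'd do the following, in order of priority:

1. Claim non-flowering plants of four to five weeks from one sowing. Use the same two nearly fully expanded leaves on each, usually the third and fourth from the top, and water the day before.
2. Restreak every strain from glycerol today, including p19, because ageing plates could also explain a steady decline. Allow two days at 28°C, then grow overnight cultures. If time is short, harvest straight from the fresh plates. Use fresh 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 to 200 micromolar acetosyringone.
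3. Keep the plants at about 22°C with steady humidity, and put a logger beside them. Many receptors weaken towards 28°C, as does Agro delivery.
4. On each leaf, compare your usual mix from old cultures, the same from fresh cultures, a fresh mix with receptor and effector at OD 0.5, and the positive control. Rotate positions across six to eight plants, and fit GFP and each partner alone at matched total OD on spare leaves. Include two older plants, and score from 0 to 5 daily on days two to five.

If both old and fresh cultures work on young plants only, it was age. If only fresh ones work, it was the Agro. If only the higher dose works, expression is marginal, so adopt that dose.

Before then, check today's GFP patches under blue light, since dim fluorescence points to poor delivery. Blot the frozen discs too, ideally beside a good batch, though dying tissue can give misleadingly weak bands. Take the next discs at 24 to 36 hours.

If everything stays weak, grow your own plants in a cabinet and retransform verified plasmids into fresh Agro.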